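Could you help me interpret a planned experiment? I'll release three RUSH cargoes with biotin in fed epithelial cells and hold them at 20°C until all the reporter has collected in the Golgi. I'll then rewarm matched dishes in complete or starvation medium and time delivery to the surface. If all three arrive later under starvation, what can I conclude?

Your cargoes share a trigger, and matching results can simply reflect one disturbance of whatever the tests have in common. In cells starved beforehand, slower biotin uptake or unhooking might delay every RUSH cargo and imitate a general ER export defect.

For that to happen, the treatment must be present before release is finished. Your dishes are treated identically until the cargo has been unhooked and has left the ER, so starvation cannot have affected its release.

Take the result at face value: acute starvation slows Golgi-to-surface delivery of these three cargoes. Go ahead, timing from rewarming, and report each cargo's starved-to-fed ratio with a confidence interval across independent experiments.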